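A geneticist would naturally assume that an uninduced enzyme is harmless. Yet bacteria carrying a mobile DNA element and a repressed, hyperactive enzyme that moves it can die out, probably because trace production is enough to do damage.

Likewise, irradiated soil is presumed sterile. Resistant cells can nevertheless survive, multiply after rewetting, and be counted as the strain that was added. In both cases, something treated as zero persists, and potency or growth makes it matter.

**Exercise**

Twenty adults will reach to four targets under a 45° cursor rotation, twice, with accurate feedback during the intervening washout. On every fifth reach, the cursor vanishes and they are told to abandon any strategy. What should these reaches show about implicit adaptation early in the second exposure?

**Solution**

Here the supposed zero is deliberate aiming, and some probably survives the instruction. Its magnifier is memory, since people recall their strategy much faster than they discovered it. If early aim rises by 20° and 15% persists, probes gain 3°. Expect apparently faster implicit relearning, even if true adaptation is unchanged or smaller.

To avoid switching, collect an aim report before every reach in both exposures and subtract it from hand angle. Finish each exposure with ten no-feedback cycles aimed at the target. These measures may show a decline, but washout feedback itself suppresses adaptation, so judge any decline against a first-exposure group with matched accurate-feedback practice.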